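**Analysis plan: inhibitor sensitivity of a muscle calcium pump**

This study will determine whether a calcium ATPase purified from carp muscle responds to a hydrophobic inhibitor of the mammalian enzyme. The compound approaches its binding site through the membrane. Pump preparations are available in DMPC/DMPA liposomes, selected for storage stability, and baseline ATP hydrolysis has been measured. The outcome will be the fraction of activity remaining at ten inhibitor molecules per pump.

Unchanged activity in DMPC/DMPA will not be classified as insensitivity. Such lipids can leave a protein functional while multiplying its inhibitor requirement by tens, possibly through poor drug entry. Because this is not established for our pump, we will also reconstitute it in a mixture resembling sarcoplasmic reticulum, at the same lipid-to-protein ratio. Both preparations will receive 1 to 300 equivalents with identical preincubation, and rates will be divided by their respective solvent controls. Sensitivity will be judged from the native-like series. Inhibition confined to the highest doses will be flagged as possible membrane disruption.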